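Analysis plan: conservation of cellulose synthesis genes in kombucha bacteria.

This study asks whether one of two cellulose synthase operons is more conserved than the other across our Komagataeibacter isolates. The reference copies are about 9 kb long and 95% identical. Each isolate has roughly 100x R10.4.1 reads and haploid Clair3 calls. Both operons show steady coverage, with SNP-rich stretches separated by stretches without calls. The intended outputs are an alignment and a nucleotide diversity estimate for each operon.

Diversity will be calculated only from individually resolved copies. Filling uncalled positions with reference bases could create false conservation, because variant-rich repeats can exchange reads during alignment, hiding true SNPs in mixed pileups at unchanged depth.

We will delimit repeats by reference self-alignment and count called and uncalled differences in 100 bp windows. Base fractions in each operon will be compared with single-copy noise. Medaka, matched to the basecaller model, will provide a second call set, since most other callers can repeat Clair3's omissions. Its benefit is not well established, so we will check it against the resolved sequences.

Those sequences are the primary evidence. Each will come from reads reaching well into unique flanks, preferably on both sides, or from a spanning de novo assembly. We will record supporting read counts and require mixtures to disappear. Persistent mixtures will prompt checks of copy number and culture purity.

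Unresolved positions will be coded as missing. We will then compare mean pairwise differences per resolved site between the operons, reporting missing data for each.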